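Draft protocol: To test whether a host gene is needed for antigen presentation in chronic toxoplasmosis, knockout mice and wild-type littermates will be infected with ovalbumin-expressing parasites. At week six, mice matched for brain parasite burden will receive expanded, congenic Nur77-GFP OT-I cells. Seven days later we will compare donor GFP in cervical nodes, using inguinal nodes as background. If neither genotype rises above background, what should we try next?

Comments: Unequal infection is the natural objection to a knockout comparison, but the mice are matched for burden.

The larger difficulty is that both the signal and the blank are taken on trust. If a signal does not track the event, or a blank also contains it, subtracting one from the other can give zero during a strong response.

Both apply to this draft. In expanded donors at day seven, GFP can be the same whether or not the parasite makes ovalbumin. Why is unresolved, and the finding rests on this one model. Inguinal donors, meanwhile, can have divided as much as cervical ones, even when parasite DNA is largely confined to the brain. A flat result could lead you to dismiss a gene that matters.

Repeat the experiment with proliferation over parental infection as the primary outcome. Its behaviour in the knockout remains to be seen.

1. Infect each genotype with both the ovalbumin and parental strains, on the same schedule.
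2. Label the expanded cells with CellTrace Violet just before transfer.
3. On day seven, process node types separately and find the percentage of congenic donors as dye-negative as host CD8 cells.
4. Confirm that wild-type mice show an antigen-dependent excess, expecting around 40 percentage points.
5. Compare the excess over parental infection between genotypes, treating experiment as a block.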